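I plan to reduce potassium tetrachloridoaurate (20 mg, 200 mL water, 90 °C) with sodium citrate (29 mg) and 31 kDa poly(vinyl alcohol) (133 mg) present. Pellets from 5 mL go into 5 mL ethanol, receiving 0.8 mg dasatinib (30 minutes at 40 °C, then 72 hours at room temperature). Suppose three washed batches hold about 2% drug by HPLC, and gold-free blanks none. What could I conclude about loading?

Each 5 mL portion contains about 0.26 mg of gold, so 2% by mass means roughly 5 to 10 µg of dasatinib, depending on retained polymer. That is about 1% of the drug offered and is a plausible amount for a coated nanoparticle surface.

Ethanol is a poor solvent for poly(vinyl alcohol), so the coating may contract and some particles may cluster. The adsorbed polymer should still keep the gold cores apart, and these temperatures are unlikely to reshape them. Clustering would undermine the loading figure only if it trapped substantial free solution. At 0.16 mg/mL, that would require roughly 30 to 60 µL to survive washing, far more than such a tiny pellet can enclose.

Precipitated or carried-over drug could also mimic loading. However, this concentration should remain dissolved in ethanol, repeated washing dilutes residual liquid greatly, and the empty blanks argue against precipitation or retention on the tubes.

The reasonable conclusion is that the coated particles reproducibly carry about 2% dasatinib in a form that survives washing. The measurement does not distinguish binding to gold from retention in the polymer. A plasmon spectrum and size measurement after redispersion would be needed for separate claims about particle size or dispersion.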